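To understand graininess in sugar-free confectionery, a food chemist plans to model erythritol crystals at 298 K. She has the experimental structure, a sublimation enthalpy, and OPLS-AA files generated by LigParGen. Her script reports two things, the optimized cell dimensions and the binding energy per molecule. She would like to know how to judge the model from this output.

Optimized dimensions come from sliding downhill from the experimental coordinates, so agreement shows only that a local minimum lies nearby. Binding energy comes from mean potential energies, as E(crystal)/N − E(isolated molecule) for N molecules. Nothing in that expression requires order, and a glass rich in hydrogen bonds can score well.

Both outputs can thus pass while the crystal is unstable. Stability depends heavily on partial charges, since multiplying all charges by s multiplies Coulomb energies by s². LigParGen derives charges molecule by molecule, so its files cannot inherit the reputation of tabulated OPLS-AA. In urea, its much larger charges seem responsible for turning the crystal into a dense amorphous solid. Other molecules fare well, so erythritol needs its own test.

That test must supply thermal motion and examine order. Compare the hydroxyl charges with tabulated ones, then give both models at least 10 ns at 298 K and ambient pressure, with about five cells per side and independent axis scaling. If molecules become disordered and stop translating and rotating, discard that model. Interpret binding energy only where the experimental packing persists.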